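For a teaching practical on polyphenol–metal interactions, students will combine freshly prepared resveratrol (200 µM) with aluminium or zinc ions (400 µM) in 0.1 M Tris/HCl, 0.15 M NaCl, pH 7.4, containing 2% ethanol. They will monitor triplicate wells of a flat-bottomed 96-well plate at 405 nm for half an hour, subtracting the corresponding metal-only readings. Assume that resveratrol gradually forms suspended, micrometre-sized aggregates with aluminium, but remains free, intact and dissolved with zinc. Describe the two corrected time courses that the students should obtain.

Let's start with what the reader can see at 405 nm. Dissolved resveratrol absorbs mainly around 305 to 320 nm and contributes almost nothing here. But a plate reader records any light that misses the detector, so micrometre-sized particles will give an apparent absorbance by scattering, even if they are colourless.

Do we have enough material? Our 200 µM resveratrol is about 46 µg/mL. If much of it formed particles around a micrometre across, we would roughly estimate an apparent absorbance of several hundredths to a few tenths over a half-centimetre path. That is comfortably measurable.

We should then ask whether the blank could cancel the signal. Aluminium hydrolyses at pH 7.4, so the metal-only wells may contain some hydroxide precipitate, and resveratrol could change how that forms. To erase our rise, though, the blank would have to develop as much turbidity as the mixture. At 400 µM we have at most about 30 µg/mL of aluminium hydroxide, as a fine, hydrated material that scatters weakly. We expect a small offset, with the resveratrol aggregates supplying the larger signal.

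What about settling? Particles of this size sink roughly a millimetre or less in half an hour, with larger clumps falling faster. Because we read vertically through a flat bottom, they largely stay in the beam anyway. Clumping might make the later points noisier, but it should not remove the trend.

So we draw the corrected aluminium curve starting near zero and rising gradually, perhaps levelling off as aggregation slows. We draw the zinc curve flat and close to zero throughout, because free, intact resveratrol neither scatters nor absorbs appreciably at this wavelength. Students should describe the aluminium rise as turbidity from aggregation, since it does not by itself demonstrate a coloured complex.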